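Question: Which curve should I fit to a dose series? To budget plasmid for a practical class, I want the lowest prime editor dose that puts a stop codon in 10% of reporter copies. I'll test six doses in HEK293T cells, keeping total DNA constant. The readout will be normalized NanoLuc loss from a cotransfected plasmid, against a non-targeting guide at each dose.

Best answer: Before fitting, notice that your treated wells put a large protein on the gene and your controls put none there. Bulk and occupancy can have consequences of their own, which then pass for specific function. Fly biologists can shift day and night activity by overexpressing even unrelated proteins in clock cells, possibly from the strain of production, and controls expressing nothing miss this.

Your curve would combine editing with the effects of occupying and nicking the reporter. It would probably cross 10% too early, leaving the class short of edits.

Targeted nickase can cut reporter protein output without making an edit, even when RT-qPCR is flat. At each dose, include Cas9 H840A lacking reverse transcriptase with your same pegRNA, since you can't assume that this background is constant. Harvest DNA at about 48 hours and deep-sequence the amplicon. Plot exact edits over all aligned reads against dose, and choose your curve and working dose from those points.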